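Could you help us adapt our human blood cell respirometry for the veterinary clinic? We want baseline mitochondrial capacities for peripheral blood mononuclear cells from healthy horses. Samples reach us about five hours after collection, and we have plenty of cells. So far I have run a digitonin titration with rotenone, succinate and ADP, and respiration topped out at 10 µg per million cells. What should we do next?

Treat 10 as an upper bracket. In human mononuclear cells that titration is biphasic, and its peak dose suppresses uncoupled respiration in the complete assay. The evidence is limited and human, so check your horses this way.

1. Keep the five-hour delay, and load at least 5 million cells/mL.
2. Assign each chamber one dose, such as 2, 3, 4, 5, 6 or 8 µg per million, alongside pyruvate and malate. Wait 15 minutes.
3. Supply ADP, glutamate and succinate, and record the phosphorylating rate, P.
4. Skip oligomycin, and raise FCCP in small increments to the maximal uncoupled rate, E.
5. Finish with rotenone and antimycin A, and deduct the remainder from both.

Plot both rates against dose. Expect P to climb as ADP gains access, then E to slip below P, and finally both to decline. Select the dose where they meet while still high.

Horse cells could be truly limited by phosphorylation. If P plateaus below a steady E, stay on that plateau, because closing the gap with extra detergent would erase real biology.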